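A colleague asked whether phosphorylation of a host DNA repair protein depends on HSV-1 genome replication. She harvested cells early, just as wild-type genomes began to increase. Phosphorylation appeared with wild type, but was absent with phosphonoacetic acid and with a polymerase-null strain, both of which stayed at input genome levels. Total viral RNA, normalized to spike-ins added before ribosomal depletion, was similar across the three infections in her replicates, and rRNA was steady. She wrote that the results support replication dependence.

Her reading is sound. Polymerase blocks can mislead when they also deplete viral RNA, because a response driven by expression then disappears along with replication. That circumstance calls for an abundantly transcribing, nonreplicating control such as an ICP4 mutant.

At her early harvest, however, the blocked infections contained as much viral RNA as the inducing infection, measured against a proper external standard. A shortage of total viral RNA therefore cannot explain the missing phosphorylation. She should keep the conclusion as written, specify the time point, and show the RNA measurements with the blot.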